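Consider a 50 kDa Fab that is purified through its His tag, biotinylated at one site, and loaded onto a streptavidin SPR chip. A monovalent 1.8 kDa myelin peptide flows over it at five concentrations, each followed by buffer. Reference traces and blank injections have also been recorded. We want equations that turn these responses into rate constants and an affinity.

First decide whether the amount of Fab on the chip depends on the injection, because that determines the model. Response follows mass, so after reference and blank subtraction,

R = B − L,

where B is the bound peptide's signal and L represents Fab lost beyond the loss in blanks.

With capture through one His tag, antigen binding can apparently make L positive. Curves then sag and end below zero, requiring truncated association fits and a free dissociation offset. Here biotin and streptavidin hold the Fab essentially irreversibly, and the His tag served only for purification. Thus L = 0 and R = B.

Peptide fills empty sites and leaves occupied ones, giving

dR/dt = ka × C × (Rmax − R) − kd × R.

Integrating from an empty surface gives

R = Req × (1 − exp(−(ka × C + kd) × t)),

where Req = Rmax × C/(KD + C). When buffer returns, C = 0, so the response falls from its final value R0 as

R = R0 × exp(−kd × t).

Every curve shares ka, kd and Rmax. Therefore, fit the complete curves globally to this ordinary 1:1 model, inspect the residuals, and calculate KD = kd/ka.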